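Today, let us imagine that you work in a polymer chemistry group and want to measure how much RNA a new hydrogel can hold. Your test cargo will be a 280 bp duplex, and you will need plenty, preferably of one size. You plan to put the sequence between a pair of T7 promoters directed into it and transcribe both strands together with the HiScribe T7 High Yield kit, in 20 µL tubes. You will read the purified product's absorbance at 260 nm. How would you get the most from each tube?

The biggest decision comes before you pipette anything. In one-tube reactions with this kit, for targets from about 120 to 1,500 bp, you get three to seven times more duplex when the promoters point outward and each has a copy of the target to itself. Perhaps polymerases collide when they approach from opposite ends of one copy, but that explanation is unproven.

So draw the better template with me, beginning at the left. First come three terminators, T7, rrnB T1 and T7, set to stop a polymerase traveling left. Next comes your target, and then a T7 promoter pointing left. Leave a spacer of 225 bp, since a longer one buys you nothing. Now draw a promoter pointing right, the target again, and three terminators to stop rightward travel.

Look at your two targets. They must run the same way on the page. One polymerase then makes the sense strand and the other makes the antisense strand. Flip a copy and you have two identical strands with no partner.

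After cloning, verify that both copies are still there. Open the plasmid by cutting the backbone, leaving the terminators joined to the insert. Use 250 fmol in 20 µL, and allow two hours at 37°C. Destroy the template with 2 U of TURBO DNase for 20 minutes at that temperature. Then digest with RNase T1 and purify.

Why that last enzyme? At your length, terminators give fewer oversized species than letting the polymerase run off a cut end, but you only get the cleaner product after RNase T1 clips away the single-stranded tails.

Multiply the absorbance by 46.52, by the dilution factor and by the volume in milliliters to get micrograms. Finally, run a native gel, because certain sequences yield shortened duplexes, and load your hydrogel with the full-length preparation.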